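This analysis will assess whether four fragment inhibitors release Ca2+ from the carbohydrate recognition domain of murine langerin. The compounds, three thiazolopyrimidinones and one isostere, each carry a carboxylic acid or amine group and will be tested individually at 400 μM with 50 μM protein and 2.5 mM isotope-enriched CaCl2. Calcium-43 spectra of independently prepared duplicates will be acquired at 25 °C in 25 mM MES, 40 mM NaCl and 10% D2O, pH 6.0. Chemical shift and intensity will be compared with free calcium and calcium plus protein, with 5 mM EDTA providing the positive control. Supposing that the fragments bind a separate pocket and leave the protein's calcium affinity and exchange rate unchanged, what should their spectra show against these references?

I first need to ask whether calcium-43 can sense so little protein. With one site per domain, at most 2% of the calcium is bound. The method relies on bound ions relaxing very rapidly through their quadrupole moment and exchanging with the free pool. Langerin's exposed, low-affinity site suits this, so I expect measurable broadening and reduced peak height, perhaps with a small shift. The two references will show how large that window is.

Could the fragments bind calcium themselves? At 400 μM they could hold 16% of it if they were strong one-to-one chelators. However, a lone carboxylate has an association constant of roughly 1 to 10 per molar, which would complex well under 1%, in small, rapidly tumbling species. Amines will be mostly protonated at pH 6 and should matter even less.

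I therefore expect all four fragment spectra to match calcium plus protein in shift and intensity, remaining broader and lower than free calcium. Calcium release would instead move them towards the free reference. EDTA should look clearly different, giving a shifted, broadened calcium-EDTA signal, because it captures essentially all the calcium. Unchanged fragment spectra would support inhibition without calcium release.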